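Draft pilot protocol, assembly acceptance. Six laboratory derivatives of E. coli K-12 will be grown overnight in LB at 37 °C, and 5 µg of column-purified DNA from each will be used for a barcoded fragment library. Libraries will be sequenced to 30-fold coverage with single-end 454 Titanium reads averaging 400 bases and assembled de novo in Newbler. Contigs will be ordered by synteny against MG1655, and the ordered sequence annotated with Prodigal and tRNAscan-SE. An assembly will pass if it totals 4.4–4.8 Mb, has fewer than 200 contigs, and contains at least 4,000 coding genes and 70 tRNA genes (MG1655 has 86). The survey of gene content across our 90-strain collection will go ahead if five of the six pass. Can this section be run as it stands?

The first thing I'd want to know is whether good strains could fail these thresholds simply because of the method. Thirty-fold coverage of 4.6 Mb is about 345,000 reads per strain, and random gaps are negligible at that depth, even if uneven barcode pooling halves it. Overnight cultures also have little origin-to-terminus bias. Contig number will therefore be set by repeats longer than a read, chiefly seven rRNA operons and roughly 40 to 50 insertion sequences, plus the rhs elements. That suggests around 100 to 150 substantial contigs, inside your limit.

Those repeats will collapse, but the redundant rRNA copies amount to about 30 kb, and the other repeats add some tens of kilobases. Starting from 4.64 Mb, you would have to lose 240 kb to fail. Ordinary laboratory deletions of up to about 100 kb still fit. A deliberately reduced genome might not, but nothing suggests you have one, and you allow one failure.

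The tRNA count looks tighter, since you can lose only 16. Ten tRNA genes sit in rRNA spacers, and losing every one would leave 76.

Where did the figure of 70 come from, though? The only benchmark you give is a finished genome, and you will be counting genes in a reference-ordered draft. My 76 is no better as a benchmark, because it assumes that every tRNA outside those spacers survives, including the many in tandem arrays. Nothing in the protocol tests that, and read length alone won't tell me what Newbler and the ordering step retain.

Here I have to rely on limited experimental evidence of how these assemblies behave, since arithmetic wouldn't have supplied it. Repetitive arrays tend to drop out entirely, along with most of the tRNAs in rRNA operons, leaving about half of the 86. The genome still looks nearly full length, the coding gene count looks normal, and extra depth makes no difference. I'd expect all six of your strains to fail even if the sequencing were excellent.

No, don't run it as written. Replace 70 with a provisional floor of about 40 and leave the other limits alone. That number won't necessarily transfer to other assemblers or read types, so before scoring the pilot, process a trusted K-12 read set of the same kind identically and check that it clears the floor by a few genes.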